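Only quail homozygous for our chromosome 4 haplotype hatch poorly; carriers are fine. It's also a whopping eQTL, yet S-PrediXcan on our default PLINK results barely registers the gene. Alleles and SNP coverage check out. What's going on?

Your effect looks recessive, but default PLINK tests are additive. When homozygotes are uncommon, healthy carriers dilute the association, and S-PrediXcan inherits that weak signal however strong the eQTL. Hatching may suffer only once expression crosses a threshold.

1. Rerun the region with PLINK 2's --glm recessive, counting each allele in turn. Keep each variant's smaller P value, with effects signed to the alternate allele. A much stronger signal supports this explanation, ideally confirmed with relatedness in the model.
2. Feed those statistics, unthresholded, into S-PrediXcan and coloc.abf. The dosage weights can still pick out the same haplotype. Gene P values will be approximate and may be inflated, so require H4 above 0.8.
3. Plot expression and hatchability by genotype, then test predicted expression against hatchability with a threshold model.
4. Sequence a few homozygotes for damaging coding variants, because the eQTL could be a passenger on the haplotype. Recombinant birds are your best way to separate the two.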